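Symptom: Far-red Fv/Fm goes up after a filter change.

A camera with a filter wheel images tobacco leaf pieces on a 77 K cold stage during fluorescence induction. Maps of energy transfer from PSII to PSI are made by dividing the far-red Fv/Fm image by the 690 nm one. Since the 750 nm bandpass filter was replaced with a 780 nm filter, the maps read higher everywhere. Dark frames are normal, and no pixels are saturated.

Likely cause: The new filter sees proportionally more PSII light. PSI emission drops steeply at these wavelengths while PSII emission fades slowly. Since PSII has roughly four times the Fv/Fm of PSI, a little of it noticeably inflates the map.

Remedy:

1. Give matched pieces 30 minutes of weak far-red light before freezing. Image R = Fv/Fm through narrow filters at 690 nm and from 730 to 780 nm in 10 nm steps, using fresh replicates for each induction.
2. Obtain an Fm spectrum, correcting for filter transmission and camera sensitivity.
3. Adopt the filter giving the lowest R, usually about 750 nm.
4. Estimate the PSII share, γ, that this filter still passes. Substitute γ(λ) = (a + bλ)/Fm(λ) into R(λ) = γR690 + (1 − γ)RI and solve by least squares for a, b and RI, the Fv/Fm of PSI alone.
5. Recalculate the maps as S = (R/R690 − γ)/(1 − γ).

Verification: The fit should follow the dip in R, with RI below every reading. Because γ is inferred, also display S for γ from 0 to 0.20.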